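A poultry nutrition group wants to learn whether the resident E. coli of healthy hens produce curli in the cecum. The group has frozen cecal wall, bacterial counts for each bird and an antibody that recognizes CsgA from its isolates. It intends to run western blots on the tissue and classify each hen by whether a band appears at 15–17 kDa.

Intact curli cannot enter a gel, so bands represent only released CsgA. Gut-embedded fibers can withstand one formic acid treatment, so an empty monomer position is ambiguous. It follows that you must repeat the treatment and also blot the wells. Give the washed, SDS-insoluble pellet three rounds of fresh 90% formic acid (in a hood), freezing (−80°C, 1 hour) and acid-compatible lyophilization (24 hours). Because this is untested in hens, compare equal aliquots after zero, one and three rounds. Successful release should shift signal from the well to monomer and dimer.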